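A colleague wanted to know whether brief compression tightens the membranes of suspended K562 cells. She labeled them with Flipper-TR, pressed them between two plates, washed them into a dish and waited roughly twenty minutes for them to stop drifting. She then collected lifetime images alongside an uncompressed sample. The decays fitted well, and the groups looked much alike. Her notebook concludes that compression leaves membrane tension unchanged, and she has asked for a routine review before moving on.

The conclusion does not follow, because the images describe cells twenty minutes after release. A tension response can disappear within about ten minutes, so responsive and unresponsive cells could look identical by then.

She should repeat the experiment and fix the cells before they recover. Although the probe is reversible and paraformaldehyde leaves most lipids mobile, lifetime differences can persist in cells labeled alive, with stretched membranes still reading higher.

First, she should label with 1 µM probe for 40 minutes at 37 °C. With fixative ready beside the plates, she should fix one aliquot untreated, another within about a minute of compression, and a third after ten minutes of recovery. The speed of that second transfer matters most. Every aliquot gets 4% paraformaldehyde for 15 minutes at room temperature and two rinses.

Alongside these, she needs labeled cells in full-strength and half-strength phosphate-buffered saline, about 274 and 137 mOsm. Both receive the same fixation while the diluted sample is still swollen, preferably without changing either buffer's strength.

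She can then settle everything on poly-L-lysine-coated glass and image each cell's equator at a consistent interval after fixation. Each decay is fitted to I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), keeping the component with most photons, normally the longer. The maps deserve a look too, since averages can bury local patches.

The swollen control should exceed the isotonic one. Otherwise, a flat compression result says nothing, and she must fix sooner or find a way to image live. Recovered cells should approach baseline, and a time course can refine that interval.

These checks matter because support comes from one cell line, and the fraction of signal retained is unknown. She should report shifts relative to identically fixed controls as consistent with altered tension, acknowledge that lipid composition also matters, and avoid applying live-cell calibrations.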